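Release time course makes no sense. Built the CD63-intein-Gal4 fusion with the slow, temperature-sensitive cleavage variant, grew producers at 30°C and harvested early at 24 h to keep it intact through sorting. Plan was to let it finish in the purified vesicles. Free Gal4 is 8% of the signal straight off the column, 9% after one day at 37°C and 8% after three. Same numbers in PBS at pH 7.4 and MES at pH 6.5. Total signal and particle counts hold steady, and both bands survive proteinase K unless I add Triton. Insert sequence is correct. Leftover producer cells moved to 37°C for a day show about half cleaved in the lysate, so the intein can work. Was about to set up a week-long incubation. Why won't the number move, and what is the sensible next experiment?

Skip the week-long incubation. Self-cleaving linkers, including DnaB mini-inteins, can stop cleaving once vesicles are isolated, so treat your 8% as fixed by then. A slow reaction should have crept upwards over three days, and steady totals and protease protection argue against degradation or leakage. The slow variant, cool culture and early harvest probably suppressed cleavage during the only period when it could happen.

Next, produce at 37°C and harvest at 48 hours, alongside your current conditions and a faster variant if you have one. With only half cleaved in cells after a day, plenty of fusion should stay intact through sorting. Purify cold, blot straight away and recheck protease protection. Compare free Gal4 per particle, since lower loading with working cleavage could easily beat what you have.

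Why cleavage stalls is unsettled. The vesicles may lack something the cytosol provides, such as reducing conditions, or fusion made at 30°C may be trapped in an inactive fold, with sorting enriching the molecules that never cleave. Your warmed cells don't exclude this, because they had chaperones and spent a day making new protein at 37°C. The pH comparison is also inconclusive, as the lumen may not have followed the buffer.

If free Gal4 stays scarce, split one prep into intact and 0.1% Triton samples, each with and without 10 mM fresh DTT, at both pH values. Incubate at 37°C and blot at 0, 4 and 24 hours. Stop them all identically, using sample buffer with TCEP instead of thiols to limit cleavage during preparation. Alongside, shift 30°C producers to 37°C with and without 50 µg/ml cycloheximide for 8 to 12 hours, looking for full-length protein turning into free Gal4.

If DTT rescues cleavage, the block is probably oxidation, or your variant needs a thiol to cleave. DTT crosses membranes, so titrate 1 to 10 mM on intact vesicles, remove it by SEC and recheck protease protection. If Triton alone works, particularly at pH 6.5, suspect luminal pH or membrane crowding, and try an acetate-containing buffer or a longer linker respectively. If only the cycloheximide-treated cells cleave, the intein probably needs cellular help. If neither those cells nor the vesicles cleave, protein made at 30°C is probably stuck. For those last two outcomes, stay at 37°C and change the intein.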